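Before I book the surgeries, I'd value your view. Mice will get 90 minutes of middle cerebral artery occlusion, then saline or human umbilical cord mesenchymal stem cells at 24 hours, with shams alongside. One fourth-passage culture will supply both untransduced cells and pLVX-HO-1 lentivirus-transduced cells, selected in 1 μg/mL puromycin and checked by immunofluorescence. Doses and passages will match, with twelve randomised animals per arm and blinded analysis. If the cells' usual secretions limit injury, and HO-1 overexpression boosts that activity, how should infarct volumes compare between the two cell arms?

These cells act mainly through secreted factors that damp inflammation and support threatened tissue. Lentivirus adds stable HO-1 expression, and puromycin removes the cells that missed it. Could that handling change their identity enough to muddle the comparison? It would have to substantially alter their protective secretions, and these cells generally keep their character through routine transduction and selection at that dose. Your arms also share a culture and passage number, and the benefit doesn't depend on differentiation.

On your assumptions, I'd expect smaller infarcts with HO-1 cells than with untransduced cells, and both smaller than with saline. The gap may be modest, since much of the core is established by 24 hours.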